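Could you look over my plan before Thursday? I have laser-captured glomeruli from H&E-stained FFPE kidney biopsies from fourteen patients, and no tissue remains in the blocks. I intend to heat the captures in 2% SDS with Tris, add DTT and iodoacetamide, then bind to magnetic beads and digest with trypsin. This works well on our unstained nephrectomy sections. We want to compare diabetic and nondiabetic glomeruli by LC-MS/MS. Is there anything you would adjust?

Move the SP3 bead clean-up ahead of DTT and iodoacetamide. Treating H&E lysate directly can cost up to 80% of your peptides, probably because of eosin, whereas cleaning first restores roughly normal yield. Bind the untreated lysate to 200 µg of beads with 2.5 volumes of acetonitrile for 10 minutes. Wash twice with 70% ethanol and once with acetonitrile. Then reduce, alkylate and digest in 50 mM ammonium bicarbonate. The evidence comes only from brain, so first compare fluorometric peptide yields from spare stained and unstained kidney in both orders.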